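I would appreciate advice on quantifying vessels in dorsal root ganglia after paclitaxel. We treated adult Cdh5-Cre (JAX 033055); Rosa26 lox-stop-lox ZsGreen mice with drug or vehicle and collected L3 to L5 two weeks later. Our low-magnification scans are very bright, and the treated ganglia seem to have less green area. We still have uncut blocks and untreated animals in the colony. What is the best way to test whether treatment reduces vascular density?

Reporting green area as vascular area would probably overstate density badly and could turn neuronal shrinkage into apparent vessel loss. Your strain recombines nearly all lumbar dorsal root ganglion neurons, and their cell bodies occupy far more space than the capillaries. Cdh5 is probably active briefly during their development, after which the reporter stays on regardless of adult expression.

Treat the neurons as labeled until you have worked through this plan.

1. Collect dorsal root ganglia from several untreated adults of your cross. Process nodose and stellate ganglia separately. Expect labeled sensory neurons in the nodose and unlabeled sympathetic neurons in the stellate.
2. Stain sections for NeuN and CD31, and image at a magnification that resolves individual cells. Green vessels confirm that the reporter works. Reporter-negative littermates, imaged identically, define autofluorescence.
3. For each mouse, divide green NeuN-positive cells by all NeuN-positive cells. Look for large, round cell bodies, and remember that thin green lines may be axons.
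4. Cut the experimental blocks and stain for CD31. With treatment concealed, sum the area of CD31-positive tubular profiles and divide by the ganglion area sampled. Compare groups using one mean per animal. This step matters most, and it needs no new breeding.
5. If you need genetic labeling that spares these neurons, use Tie2-Cre (JAX 008863), bearing in mind that it marks blood lineages too. Cdh5-CreERT2 induced in adults should also work, but verify it.
6. If you later manipulate a gene to protect the vessels, test the same allele with both constitutive drivers and confirm endothelial activity in each. Protection seen only with Cdh5-Cre implicates neurons, although endothelium could still contribute.

The neuronal pattern has limited support, from one strain and one Rosa26 allele, and its embryonic timing is inferred. Your own counts will show whether it extends to ZsGreen.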